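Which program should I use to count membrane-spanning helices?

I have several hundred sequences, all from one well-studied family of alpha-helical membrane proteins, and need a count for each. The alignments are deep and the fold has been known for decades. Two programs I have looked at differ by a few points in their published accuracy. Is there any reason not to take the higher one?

Published accuracies come from collections that have been stripped of similar sequences. Your collection arose by duplication and divergence, so a helix that a program overlooks once may be overlooked hundreds of times. A tool that usually gets four proteins in five right can miscount half a family, while another holds steady. Deep alignments and a familiar fold won't tell you which you have.

Take well-characterized members from every large subfamily, and remove signal and transit peptides. Run several predictors with different algorithms, using the versions and settings you intend to keep. For each tool and subfamily, divide the number of correct counts by the number of proteins tested.

Do this even if someone has published a ranking for your family. The evidence is limited to GPCRs and older versions, and tools have swapped places between labs for unknown reasons.

For a descriptive figure, use curated annotations if available, remembering that many are themselves predictions. Otherwise, constrain a topology hidden Markov model with a residue-by-residue vote, weighting predictors by accuracy (0 to 1) and experimental topology from close homologs by about 20. Examine unusual counts before believing them.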